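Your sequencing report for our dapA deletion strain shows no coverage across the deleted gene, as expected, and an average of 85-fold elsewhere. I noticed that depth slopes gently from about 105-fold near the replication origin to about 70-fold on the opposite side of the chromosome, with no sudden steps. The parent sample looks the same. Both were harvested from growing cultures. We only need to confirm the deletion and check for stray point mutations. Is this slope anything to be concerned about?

No, that slope is normal for growing cultures. Bacteria copy their chromosome outwards from the origin, so cells caught partway through replication contain more copies of nearby sequences than of those near the terminus. Your ratio of about 1.5 is unremarkable, and the matching parent profile supports that explanation. A large duplication or deletion would usually produce a distinct step.

Even 70-fold coverage is ample for calling point mutations in a clonal isolate, so there is no need to resequence. To finish your checks:

- Confirm that reads span the expected deletion junction, or both junctions if you inserted a cassette. Aligning to the intended mutant sequence makes this easy to see.
- Compare variants with the parent and set aside those they share, since these predate the deletion.
- Inspect any remaining calls for support on both strands in nearly all reads, taking extra care in repeats such as the rRNA operons.

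If you ever need flatter coverage for copy number analysis, extract DNA from stationary phase cultures.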